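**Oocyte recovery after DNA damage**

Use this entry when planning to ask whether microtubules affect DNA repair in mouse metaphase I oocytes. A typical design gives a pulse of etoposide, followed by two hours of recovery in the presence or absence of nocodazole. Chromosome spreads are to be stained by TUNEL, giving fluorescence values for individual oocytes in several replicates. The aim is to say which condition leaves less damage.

A quick reading of the spreads would award the best recovery to oocytes that are still damaged. TUNEL falls further with nocodazole than without it, while substantial DNA damage remains. Expect this and proceed as follows.

1. **Make the comet assay the measure of recovery.** It reveals damage that TUNEL misses. Reserve oocytes for it from every group, because a cell used for a spread is no longer available.

2. **Collect six groups per replicate.** Take undamaged, freshly damaged and recovered oocytes, each with and without nocodazole, so that each condition has its own baseline and starting damage.

3. **Use TUNEL to confirm that etoposide worked.** The initial rise occurs even in nocodazole. Neither this rise nor normal chromosomes in the drug-only group validates the later readings, because the misleading drop emerges during recovery.

4. **Run alkaline comets on all groups together.** Shared lysis and electrophoresis keep the tails comparable. Add a neutral comet for claims about double-strand breaks, since alkaline conditions also reveal single-strand and alkali-labile lesions.

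5. **Calculate the fraction of signal remaining.** Use (recovered − undamaged)/(freshly damaged − undamaged), separately for each assay, condition and replicate. This allows for differences in baseline and initial damage.

6. **Report low TUNEL after recovery in nocodazole as probable under-detection.** Do not rescale it, because comet data cannot correct TUNEL values. Do not rescue it by selecting tidy spreads either, since the DNA ends may be altered even where chromosomes look normal. A signal that stays high does indicate persisting damage, as missed breaks cannot create brightness.

7. **Draw the conclusion from the comet fractions.** State that nocodazole improves repair only if less damage remains in the drug across replicates. If as much or more remains, report that nocodazole did not improve recovery.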